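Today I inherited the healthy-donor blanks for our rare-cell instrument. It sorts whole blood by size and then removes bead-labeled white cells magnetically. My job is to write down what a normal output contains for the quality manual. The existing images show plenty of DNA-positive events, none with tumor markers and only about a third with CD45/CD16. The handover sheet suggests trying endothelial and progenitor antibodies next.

What strikes me is that both steps would let a bare nucleus through, since it is large enough and lacks surface antigens. Such nuclei could easily outnumber erythroblasts, and extra surface antibodies would miss them.

I'll add concanavalin A, glycophorin A and CD41, setting the lectin gate with isolated nuclei versus intact cells. Anything DNA-positive, lectin-positive and lineage-negative gets scored as a bare nucleus. With leukocytes, erythroblasts and megakaryocytes, that could cover over 90%. Support for that figure is slim, so I'll tally our own coverage and check brightfield for missing cytoplasm.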